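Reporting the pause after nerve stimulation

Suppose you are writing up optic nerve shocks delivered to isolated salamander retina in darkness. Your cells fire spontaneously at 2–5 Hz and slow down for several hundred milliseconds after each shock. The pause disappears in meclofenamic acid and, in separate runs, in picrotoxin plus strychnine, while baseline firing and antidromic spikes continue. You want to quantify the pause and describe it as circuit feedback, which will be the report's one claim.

Go ahead with that description. Coupling risks being overstated when the brief excitation after a shock is also credited to gap junctions, because that phase usually outlasts the blockers. Your claim concerns only the pause, and each treatment removes it.

1. Align spikes to the shock and use bin edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms. Wide late bins collect enough spikes to reveal a slow decrease.
2. Take each cell's baseline from the 320 ms before the shock in the same condition, so that a shift in resting rate is not counted as a response.
3. Compare each bin with baseline using 10,000 bootstrap resamples. Apply a Bonferroni-corrected level of 0.05, since you are testing several bins.
4. Plot the pause before and during each treatment for the same cells. These pairs display its dependence on gap junctions and on inhibition.
5. State that the suppression is circuit feedback requiring both electrical coupling and inhibitory transmission.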